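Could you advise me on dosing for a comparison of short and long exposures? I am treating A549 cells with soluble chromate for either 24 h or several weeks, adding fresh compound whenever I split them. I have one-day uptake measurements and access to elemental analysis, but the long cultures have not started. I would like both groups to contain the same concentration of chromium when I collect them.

Start the long cultures first, because their measured burden has to set the short dose. Chromium is trapped as Cr(III), which makes continued accumulation seem inevitable. Yet passaged A549 cells can level off at about a third of their first-day concentration, even with fresh chromate and reduced growth. Projecting upward from your uptake data could put the target five to seven times too high.

Run a two-week pilot and measure weekly to confirm a plateau, keeping harvest density, medium volume and time since dosing constant. Divide the chromium in each digest by the product of cell number and mean cell volume, and subtract the untreated value.

Your first estimate is the acute test dose multiplied by the chronic burden and divided by the acute test burden. Try doses on both sides of it at the long cultures' harvest density, then interpolate. Confirm agreement in sister flasks at final collection.

You may need only about a third of the chronic medium concentration. That expectation rests on limited evidence, and equalising density may narrow the difference, so let your measurements decide.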